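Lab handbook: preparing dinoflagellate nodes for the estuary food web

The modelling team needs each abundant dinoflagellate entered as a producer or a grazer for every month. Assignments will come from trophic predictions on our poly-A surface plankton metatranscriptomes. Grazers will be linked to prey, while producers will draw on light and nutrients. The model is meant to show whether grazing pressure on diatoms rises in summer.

1. Generate assignments from two binning databases that both include each species, with otherwise identical settings. In North Sea plankton, Noctiluca's predicted mode depends on the reference for a full season. If that happens here, one database alone could add or remove months of grazing links.
2. Match calls sample by sample, using only those with two classifiable bins, so that missing data are not counted as disagreement.
3. Review known biology and each bin's totals for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. Even shared calls can conflict with these, as the heterotrophic call for blooming Phaeocystis does. Use the totals only as warnings, since they depend on the same assignments.
4. Let a node change role, as a prediction, only when both databases show the change and its pathways fit. This may miss a true switch hidden by a poor reference, so keep disputed nodes open.
5. Run the model with those nodes in each role. Report a predicted summer rise in grazing if it survives the alternatives, and otherwise report it as unresolved.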